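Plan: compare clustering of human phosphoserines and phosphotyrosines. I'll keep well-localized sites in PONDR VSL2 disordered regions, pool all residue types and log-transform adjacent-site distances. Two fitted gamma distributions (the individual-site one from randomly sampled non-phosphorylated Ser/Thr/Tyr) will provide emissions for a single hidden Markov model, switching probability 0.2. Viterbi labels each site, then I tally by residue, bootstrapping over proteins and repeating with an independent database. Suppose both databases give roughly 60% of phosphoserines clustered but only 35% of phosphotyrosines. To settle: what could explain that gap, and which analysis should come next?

The gap could reflect sequence composition, kinase behaviour or detection, and the next analysis should be a residue-matched permutation. Within each protein's disordered regions, reassign phosphoserines among serines, phosphothreonines among threonines and phosphotyrosines among tyrosines, keeping counts fixed. Rerun the model and compare each residue's excess clustering over its own null.

Serines often lie in Ser/Thr-rich tracts, so even random phosphorylation would give them close neighbours. The pooled background doesn't account for that. Any remaining excess could reflect priming by kinases such as GSK3 and CK1, or multisite regulation. Phosphotyrosines are also often enriched by antibody, with less chance of recovering nearby phosphoserines, and both databases could share that bias.

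Could the 0.2 switching probability create the gap? It affects borderline calls, so the exact percentages will move with it. However, the model is blind to residue identity and applies the same penalty to every site. A 25-point difference therefore requires different spacing around the two residues, and the permutation will show how much of that composition explains.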